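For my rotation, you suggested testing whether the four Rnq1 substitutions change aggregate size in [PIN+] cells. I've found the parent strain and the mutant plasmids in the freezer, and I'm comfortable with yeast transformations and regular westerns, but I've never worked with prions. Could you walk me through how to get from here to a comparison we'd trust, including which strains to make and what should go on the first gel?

I'd use a plasmid shuffle and compare sizes by SDD-AGE, an agarose gel western that resolves SDS-resistant polymers.

Confirm the parent is [PIN+], introduce wild-type RNQ1 on a URA3 plasmid, then delete chromosomal RNQ1. Order matters because any gap in Rnq1 expression loses the prion. Introduce each mutant, plus wild type, on matched, untagged, native-promoter CEN LEU2 plasmids, then select on 5-FOA. Leave out tagged prion-domain reporters, which join the polymers and might hide a size difference. Keep three independent isolates each, and cure a wild-type control by three passages on 3 mM guanidine hydrochloride.

First, run parent, cured control, shuffled wild type and all four mutants. Incubate about 50 µg of bead-beaten lysate in 2% SDS for ten minutes at room temperature, without boiling. Use 1.5% agarose with 0.1% SDS, capillary transfer and anti-Rnq1.

Trust shifts that repeat across isolates with similar Rnq1 levels on regular westerns. Monomer alone suggests prion loss.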